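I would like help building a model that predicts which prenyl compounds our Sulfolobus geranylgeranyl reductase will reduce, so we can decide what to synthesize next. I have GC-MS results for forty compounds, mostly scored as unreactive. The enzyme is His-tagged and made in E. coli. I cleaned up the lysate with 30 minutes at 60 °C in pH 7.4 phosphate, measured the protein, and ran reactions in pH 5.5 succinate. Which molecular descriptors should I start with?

What stands out is that your enzyme was heated at pH 7.4 and then used at pH 5.5. Prepared that way, this reductase can mostly fall out of solution in the assay, despite a good protein reading beforehand. Some unreactive compounds may be real substrates, and a model would learn those errors whichever descriptors you chose.

The evidence is only qualitative, so look at your own stock first. Incubate some under reaction conditions, spin it, and run the pellet beside the supernatant on a gel.

Make the next batch without heating. Load clarified lysate onto cobalt resin, wash at neutral pH, and elute with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Let it meet acid only in the reaction, using 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite, verify the pH and allow 80 minutes at 37 °C.

Once this batch remains soluble and reduces a known substrate, rescore all forty compounds and fit your model.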